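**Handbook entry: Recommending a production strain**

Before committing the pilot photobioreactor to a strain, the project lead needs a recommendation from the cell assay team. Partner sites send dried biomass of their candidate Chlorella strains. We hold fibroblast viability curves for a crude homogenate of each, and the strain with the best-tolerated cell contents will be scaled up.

Ranking direct homogenates is customary, but cultivation residues can create even hundredfold gaps that get blamed on the strain.

1. Wash every powder twice in isotonic medium at 10% w/v, mixing and pelleting gently to keep cells whole.
2. Only then restore the volume and homogenise, because centrifugation cannot remove residues dissolved in a lysate.
3. Retitrate beside unwashed extracts and recommend from the washed curves, since each powder shifts differently.
4. Check saved washes for toxicity, protein and pigment, because the harmful material is unidentified and leaked contents could flatter a strain.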